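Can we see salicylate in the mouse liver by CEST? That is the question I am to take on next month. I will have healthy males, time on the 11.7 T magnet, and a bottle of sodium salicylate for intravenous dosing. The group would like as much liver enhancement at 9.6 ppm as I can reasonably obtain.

I shouldn't let the bottle on the shelf decide. In the kidneys of such mice at this field, aspirin DL-lysine produces about three times sodium salicylate's contrast at 100 µL of 300 mM, with no delay in the peak, although it must first be deacetylated.

I will therefore set up three equimolar groups of a few mice at that dose: aspirin DL-lysine, sodium salicylate, and salicylate with DL-lysine. Each gets baseline imaging and at least an hour of post-injection imaging at ±9.6 ppm, saturated at 6 µT for 3 seconds. I will compare the rise in liver asymmetry and check for toxicity, since I don't know how well mice tolerate this much.

Can I count on aspirin winning? No. Its advantage in kidney may or may not extend to liver, which is why I need the comparison.

I will adopt aspirin if it leads both other groups, use either lysine preparation if lysine erases its lead, and stay with our bottle if plain salicylate is at least as good.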